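Injury can make cells invisible to a method that works perfectly in controls. That's what I take from my reading on zebrafish retina. A macrophage reporter marks essentially every immune cell in healthy tissue, yet misses many after a lesion. Perhaps newcomers are slow to express it, or activated cells dim it.

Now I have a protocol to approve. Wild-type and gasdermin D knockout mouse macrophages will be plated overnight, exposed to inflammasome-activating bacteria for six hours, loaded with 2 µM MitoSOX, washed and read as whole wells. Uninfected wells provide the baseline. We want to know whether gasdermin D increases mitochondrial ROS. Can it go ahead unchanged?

This also trusts damaged cells to report as faithfully as healthy ones, and any that don't will drag their group down. My uninfected wells are the healthy retina, where nothing looks wrong. My infected wild-type wells are the lesion, where ruptured cells stop contributing. They could match the surviving knockouts despite making more ROS per cell, and I'd record a false negative.

The fish cells can be found with another stain, but mine must be stopped from bursting. I'll duplicate every condition with 5 mM glycine, which does that without disabling gasdermin pores. It goes in an hour before infection and stays through loading, washing and reading. I'll require lactate dehydrogenase release from protected wild-type cells to be about the knockouts' level. SYTOX can't verify this, since it enters through pores. Only then will I ask whether wild type reads higher with glycine.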